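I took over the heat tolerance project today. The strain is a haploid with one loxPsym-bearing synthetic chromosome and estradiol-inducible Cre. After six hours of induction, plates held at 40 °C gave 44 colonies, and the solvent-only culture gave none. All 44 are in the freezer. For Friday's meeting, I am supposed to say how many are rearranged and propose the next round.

I can't say 44. The control only ties growth to induction. Cells that dodge recombination also dodge its damage, so they could be the majority, though evidence on that is limited. I'll run PCR across loxPsym sites in random isolates to get the positive fraction, p, then sequence some negatives to get their rearranged fraction, q. I'll present p + (1 − p)q with counts and uncertainty. Next round, I'll add a cassette that Cre heritably flips to Leu+, select at 40 °C without leucine, and still genotype the survivors.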